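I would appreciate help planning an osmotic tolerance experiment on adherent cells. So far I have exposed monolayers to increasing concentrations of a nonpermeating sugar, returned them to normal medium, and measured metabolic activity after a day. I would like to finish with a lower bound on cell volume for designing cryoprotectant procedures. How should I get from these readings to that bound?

Readings like yours arise when cells lose water while also being exposed to a particular solute and its washes. One curve blends those effects. In endothelial monolayers, sucrose can be more harmful than nominally equal NaCl, despite the expectation that salt adds ionic injury. That pattern is not universal, so find out what your cells do.

Make both series in the same isotonic buffer, from 500 to 4000 mOsm/kg in increments of 500. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg and NaCl about 1.85m to 2.0m. Confirm with an osmometer, because unexpectedly strong sugar solutions could exaggerate a difference.

Take baseline readings, expose the two sets simultaneously for 15 minutes, restore isotonic conditions, and reread after 24 hours in culture. Scale each well's fold change to that of equally washed controls, and plot the solutes separately.

Agreement favours shrinkage as the cause, whereas separation suggests something additional. Let the worse curve govern, and choose an osmolality before it drops. Dividing isotonic osmolality by this gives your minimum relative osmotically active volume, which you should validate in the finished procedure.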